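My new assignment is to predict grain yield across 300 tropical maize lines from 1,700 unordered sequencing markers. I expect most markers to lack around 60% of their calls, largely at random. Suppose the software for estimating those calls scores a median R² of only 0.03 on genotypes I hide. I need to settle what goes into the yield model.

That score would tempt me to fall back on marker means, but it measures genotype recovery, and my job is yield prediction. Imputation helps prediction most under heavy missingness, where recovery is poorest. In tropical maize, near-zero R² can accompany roughly 30% better yield accuracy than means give, although my gain may be smaller.

I will keep markers missing up to about 70%, start from means, and iteratively refill each marker by random forest regression on the others, leaving phenotypes out. Those continuous values will go into the model despite the score.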